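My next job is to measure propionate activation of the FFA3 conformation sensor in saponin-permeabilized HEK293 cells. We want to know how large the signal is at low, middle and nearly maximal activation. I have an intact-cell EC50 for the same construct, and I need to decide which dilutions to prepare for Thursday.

Can I reuse that EC50? I would hesitate with EP4, EP2, TP or DP2, where disrupting HEK293 cells can cut agonist potency about 5- to 30-fold. Since that varies between labs, I'd compare ten times the EC50 with a saturating dose in both intact and opened cells, and refit if the opened cells responded but fell short.

But those are prostanoid receptors. FFA3 isn't one, and its sensor keeps its intact-cell EC50 after permeabilization. I'll center the propionate dilutions on the value I have and run as usual.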